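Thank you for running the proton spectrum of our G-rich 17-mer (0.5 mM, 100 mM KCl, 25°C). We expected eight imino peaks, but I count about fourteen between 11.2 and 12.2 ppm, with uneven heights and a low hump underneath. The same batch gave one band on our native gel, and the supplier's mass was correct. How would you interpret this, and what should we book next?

Your oligo most likely forms two or more quadruplex folds. That region is typical of G-tetrad imino protons, and a single two-tetrad fold gives eight, so fourteen uneven peaks suggest a major and a minor form with some overlap. The hump probably comes from stacked or multistranded material, which is common at 0.5 mM. As a rough guide, two-tetrad monomers tend to give several peaks above 12.0 ppm, while their multimers lie mostly below 11.7 because extra stacking shields the protons.

Neither of your other results conflicts with this. Different folds have the same mass and can comigrate, even monomers with dimers, and gels usually use much more dilute DNA.

I'd book a half day of 1D spectra and hold off on 2D work:

1. Dilute an aliquot to 50 to 100 µM in the same buffer, heat at 95°C for five minutes and cool slowly. If the hump or one set of peaks shrinks relative to the rest, strands are associating. Unchanged ratios favour alternative folds with the same strand count. Allow extra time, since fivefold dilution needs 25 times the scans for equal signal to noise.
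2. Prepare another at about 20 mM total potassium, which discourages stacking.
3. Compare snap cooling on ice with slow cooling, as fast cooling tends to favour monomers. Recheck after a few days, because the populations can drift.
4. Run the original sample at 5, 25 and 45°C. Peaks that fade together probably belong to one fold, and one form may melt first.
5. Transfer an aliquot into D2O. Two-tetrad monomers usually lose their imino signals at once. Peaks that survive overnight suggest buried tetrads, in a multimer or, if your sequence allows it, a three-tetrad monomer.

If association remains unclear, size exclusion on the NMR sample is a useful check. CD will show whether the overall topology changes between conditions, though it won't count species or distinguish two-tetrad hybrid and antiparallel folds.

Once one form makes up roughly 80 to 90% of the signal and stays that way, book a NOESY. If no condition gets you there, screen a few variants by 1D, changing the flanking bases or replacing guanines you suspect are surplus with thymine or inosine. Runs of unequal length are the first place to look, since they can slip register. Choose a variant whose peaks match one set in the original spectrum.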